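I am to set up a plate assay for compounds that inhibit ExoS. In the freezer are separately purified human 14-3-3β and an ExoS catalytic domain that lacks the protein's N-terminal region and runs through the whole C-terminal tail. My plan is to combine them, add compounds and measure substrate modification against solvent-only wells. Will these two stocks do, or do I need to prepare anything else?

Since this is a truncated enzyme that needs a partner, I should check which piece is missing. The troublesome ExoS construct is the catalytic domain with its entire tail removed. Made in E. coli, that protein still binds 14-3-3β, but it is inactive after mixing and active after co-expression. If I had an inactive deletion like that and wanted to call the lost region essential, I would co-express it first, regardless of how well the longer enzyme responded to mixing.

My stock has lost the N-terminal region and keeps all of the tail. This construct is activated by simply adding 14-3-3β, so the planned preparation suits it. I am also asking only whether compounds reduce an existing activity.

I'll combine the domain with a fixed excess of partner and choose a reading time within the linear part of the reaction. Each plate will have solvent-only wells for uninhibited activity and wells without partner for the baseline. Enzyme, partner and solvent concentrations will stay constant across the test wells. The two freezer stocks will do, and I'll mix them as planned.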